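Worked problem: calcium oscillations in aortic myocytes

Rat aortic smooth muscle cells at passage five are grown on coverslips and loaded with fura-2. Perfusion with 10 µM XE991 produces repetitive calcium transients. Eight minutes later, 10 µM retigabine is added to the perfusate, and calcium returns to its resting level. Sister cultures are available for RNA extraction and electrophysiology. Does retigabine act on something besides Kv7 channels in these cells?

These traces cannot decide the matter, because even partial block can start oscillations. The crucial quantity is the current that XE991 leaves behind. At 10 µM, little Kv7.4 current survives and retigabine barely restores it. Roughly half survives in Kv7.5-containing channels, and retigabine can drive it above baseline.

1. Determine which subunits predominate, using quantitative PCR on the same passage. Support this with immunostaining, but do not rank subunits by the brightness of different antibodies.

2. Estimate the unblocked fraction, u = 1/(1 + concentration/IC50). Use an IC50 of 1–5 µM for Kv7.1–7.4 and about 60 µM for Kv7.5. Substitute measured inhibition whenever possible, since the formula tends to overstate the Kv7.5 remainder.

3. Multiply u by retigabine's fold enhancement at the voltage of interest. If the result approaches or exceeds one, expect reversal through Kv7. Allow no enhancement for Kv7.1, which retigabine does not activate.

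4. Record current under voltage clamp in vehicle (Iv), XE991 (Ix), and both drugs (Ir). Compute (Ir − Ix)/(Iv − Ix), for which one represents complete recovery. Run Kv7.4 as a sensitive comparator. In transfected cells, Kv7.5 may need Kv7.3 alongside it to express adequately.

5. Monitor membrane potential together with calcium in intact myocytes. Rescue predicts repolarization as the transients cease, and a weaker response as block is made more complete. Pursue calcium channels or other targets if retigabine remains effective after near-complete block has been demonstrated.

If Kv7.5 dominates and current recovers, report Kv7 rescue as the likely mechanism, without excluding additional actions. The evidence for current rescue comes from transfected Kv7.3/7.5 channels at −20 mV, and results elsewhere are mixed. Subunit composition also varies among vessels and cultures, so confirm the explanation locally with steps 4 and 5.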